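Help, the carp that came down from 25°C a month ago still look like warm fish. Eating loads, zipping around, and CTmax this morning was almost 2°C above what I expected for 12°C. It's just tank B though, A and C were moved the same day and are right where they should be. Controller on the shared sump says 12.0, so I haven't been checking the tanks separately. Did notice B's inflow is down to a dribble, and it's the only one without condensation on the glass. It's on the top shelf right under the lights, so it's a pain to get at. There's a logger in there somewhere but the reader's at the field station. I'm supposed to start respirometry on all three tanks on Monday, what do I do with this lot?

Tank B is almost certainly warmer than 12°C. The controller only reads the sump, and weak inflow, overhead lights and dry glass all point to warm water.

1. Put a thermometer in all three tanks now, before changing anything. Check B's oxygen, ammonia and nitrite too, add an airstone and feed lightly.
2. Clear the valve or line, or check that the pump can supply the top shelf. Restore flow gradually, cooling by about 1 to 2°C a day, and shade the tank. If water quality is poor, do changes at B's current temperature.
3. Run A and C on Monday. Give B a month at a verified 12°C to match them, then run it with a few A and C fish to check for a date effect. If you can't wait, drop B from the 12°C group.
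4. Leave the logger recording and download it when you can, to reconstruct B's history. Keep today's CTmax out of the 12°C data.

If B does read 12°C, measure again at the end of the light period, when it should be warmest. A min/max thermometer with its display at eye level will save you the daily climb.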